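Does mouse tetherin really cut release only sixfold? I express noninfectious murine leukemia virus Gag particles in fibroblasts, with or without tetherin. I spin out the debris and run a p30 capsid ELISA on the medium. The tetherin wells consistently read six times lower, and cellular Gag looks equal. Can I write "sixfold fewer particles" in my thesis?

**Best answer:** Write "sixfold less supernatant antigen," and call that a probable lower bound on the particle effect. Tetherin retains particles but need not retain free capsid, which may supply most of your remaining signal. Sixfold in medium could conceal roughly 20–40-fold in particles.

Results vary among labs, so check your own cells. Save some input, pellet equal volumes at 23,000 g for three hours, and verify that pellet and leftover antigen add up to the input. Then divide control pellet p30 by tetherin pellet p30, each normalized to cellular Gag.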